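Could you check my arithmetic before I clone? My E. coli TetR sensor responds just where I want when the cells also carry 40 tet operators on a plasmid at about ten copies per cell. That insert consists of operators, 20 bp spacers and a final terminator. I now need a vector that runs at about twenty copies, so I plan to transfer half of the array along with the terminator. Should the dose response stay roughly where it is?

Yes, it should. Counting sites misleads when one array holds its operators inside promoters and the other leaves them bare, because bare operators capture TetR more effectively. Both of your inserts use the same promoter-free arrangement, so ordinary multiplication applies: 40 × 10 and 20 × 20 each give 400 sites per cell. Build the 20-operator version and titrate over your usual range, expecting a similar midpoint, leak and fold induction. Run each empty vector alongside, since a backbone can itself change output and growth.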